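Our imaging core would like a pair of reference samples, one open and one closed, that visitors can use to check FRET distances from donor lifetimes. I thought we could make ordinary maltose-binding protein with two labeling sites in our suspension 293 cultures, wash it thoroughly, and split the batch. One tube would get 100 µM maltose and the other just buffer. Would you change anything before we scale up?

Yes, because both tubes may end up closed. Ordinary MBP from mammalian cells can apparently retain a host ligand through thorough washing and ion exchange, despite binding maltose with only micromolar affinity. Weaken the pocket with W340A, then put 10 mM maltose in the closed tube. The mutant's Kd is about 280 µM, so that gives 97% occupancy, whereas 100 µM gives about a quarter. The evidence for carryover is limited, so titrate small batches of both versions first. Label a tube "open" only after seeing a saturable change of roughly the predicted size.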